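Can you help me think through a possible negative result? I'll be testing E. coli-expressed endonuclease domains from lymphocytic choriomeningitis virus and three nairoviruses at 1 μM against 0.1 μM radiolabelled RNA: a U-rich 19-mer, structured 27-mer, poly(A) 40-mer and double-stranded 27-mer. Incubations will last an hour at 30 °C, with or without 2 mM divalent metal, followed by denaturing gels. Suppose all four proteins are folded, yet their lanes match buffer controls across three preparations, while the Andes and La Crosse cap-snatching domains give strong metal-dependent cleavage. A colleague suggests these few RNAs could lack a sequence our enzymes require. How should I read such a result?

For sequence specificity to explain these blank lanes, all four enzymes would need a motif absent from every substrate, with almost no cutting elsewhere. Cap-snatching nucleases process diverse host transcripts, choosing the site mainly by distance from a cap held elsewhere in the polymerase. They have base preferences, but strict motifs would suit that job poorly. The panel varies in composition and structure, and a tenfold enzyme excess for an hour should expose even poor cleavage: cutting 10% of the RNA requires only 0.01 cuts per enzyme. A missing sequence is therefore possible but unlikely.

A separate question is what the assay assumes about the protein. It was established with domains such as influenza PA and La Crosse endonuclease, which bind metal and RNA and organise a working active site on their own. Andes belongs to the same histidine-containing class. Arenavirus and nairovirus domains have different metal-coordinating arrangements and may depend on the rest of the L protein to position RNA or complete the site. Being folded does not guarantee those abilities. This limits extrapolation to the virus, but leaves the measurement sound, since the positive controls show that the reagents and detection work.

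The result should be read as a real negative for the isolated domains: they have no detectable nuclease activity under these conditions and are far less active than the Andes and La Crosse domains. Very low intrinsic activity outside the full polymerase is likelier than an unmet sequence requirement, and it would not mean that the viruses lack a functional endonuclease. Report the detection limit and the metals tested. Any follow-up would be better spent comparing full-length L protein with a catalytic-site mutant than screening many more RNA sequences.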